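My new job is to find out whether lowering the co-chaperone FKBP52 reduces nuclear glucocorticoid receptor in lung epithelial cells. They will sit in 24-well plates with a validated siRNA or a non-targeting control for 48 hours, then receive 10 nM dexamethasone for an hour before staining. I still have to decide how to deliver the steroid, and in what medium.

The easy method is a swap to fresh steroid medium, which takes the pretreatment away just before the test. That can erase an effect that depends on continued input from outside the cell. With overnight IL-1β, for instance, the roughly 30% loss of nuclear receptor is seen only if the cytokine is also there during the challenge.

Does my treatment need to stay in the medium? No, because siRNA acts inside the cell, where it is loaded into silencing complexes and typically works for days. Removing leftover transfection mixture won't stop the silencing or restore the depleted protein within an hour.

I'll use the ordinary swap, then. Both groups get warm medium with 10 nM dexamethasone or vehicle, with no further siRNA, and I'll fix them an hour later.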